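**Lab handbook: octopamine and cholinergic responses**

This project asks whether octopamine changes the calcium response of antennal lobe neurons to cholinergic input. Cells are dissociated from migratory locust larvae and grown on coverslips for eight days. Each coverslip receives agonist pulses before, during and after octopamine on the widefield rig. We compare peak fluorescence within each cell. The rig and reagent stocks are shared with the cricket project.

The usual shortcut is to borrow the cricket loading protocol, but cultured locust neurons rapidly sequester and extrude several common AM dyes. Later peaks can then shrink as though octopamine inhibited them, and drift correction cannot repair the loss. Steps 1 to 3 matter most.

1. **Load Cal-520 AM**, because it loads these cells well. After a 10-minute wash in L15 with 10 mM HEPES (pH 7.3), give 8 µM dye in the same medium for 90 minutes at 30 °C.
2. **Watch a full-length pilot.** Fluorescence should stay diffuse and steady. Puncta suggest sequestration, and fading in unlit fields suggests dye loss. Include the cricket dye if you want to keep it, as the reported failures are qualitative and come from one laboratory.
3. **Give 5 µM calcimycin early to some coverslips and late to others.** This ionophore bypasses receptors, so a feeble rise points to the dye. If late rises are smaller, shorten the run or adjust loading.
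4. **Perfuse throughout and keep the light dim** to limit bleaching and damage. Start at 475 nm with 500 ms exposures every 2 seconds and 4 × 4 binning.
5. **Record 10 minutes of baseline** to reveal spontaneous transients.
6. **Pulse 10 µM carbachol for 1 minute, then wash for 9 minutes.** Most of these cells carry surface acetylcholinesterase, which would degrade acetylcholine. Without octopamine, repeated peaks should match and return to baseline.
7. **Finish with calcimycin** to give each cell a reference. Subtract background from each frame and compute ΔF/F = (F − F₀)/F₀, using the pretreatment baseline as F₀. Report 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F).
8. **Inspect cells scoring above about 110%.** They may be damaged, but automatic exclusion could discard real potentiation.

If bath loading keeps failing, inject the dye intracellularly.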